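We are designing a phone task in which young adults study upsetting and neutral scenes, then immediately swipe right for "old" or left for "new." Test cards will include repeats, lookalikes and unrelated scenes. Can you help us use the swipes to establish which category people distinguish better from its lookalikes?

Two swipes leave nowhere to answer "similar." In immediate three-option scene tests, young adults score higher on neutral scenes when "new" counts, but on emotional scenes when "similar" counts. Your swipes could hide such a disagreement.

Pilot three options with enough participants. Per person and category, calculate the "similar" rate for lookalikes minus that for unrelated scenes, and the "new" rate for lookalikes minus that for repeats. Report both, as neither is the proven measure. If they conflict, say scoring determines the result, and try original-versus-lookalike forced choice with fresh participants before naming a winner.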